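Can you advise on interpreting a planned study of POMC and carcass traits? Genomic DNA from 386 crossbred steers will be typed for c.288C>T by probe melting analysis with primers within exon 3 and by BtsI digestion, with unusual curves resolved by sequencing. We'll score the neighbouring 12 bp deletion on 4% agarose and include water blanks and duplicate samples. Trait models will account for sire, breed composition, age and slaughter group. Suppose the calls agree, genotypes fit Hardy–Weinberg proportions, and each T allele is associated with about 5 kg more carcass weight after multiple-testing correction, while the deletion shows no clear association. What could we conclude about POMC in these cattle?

Primers within one exon could amplify a pseudogene or duplicate, and agreement between assays would not exclude this if they shared that template. However, substantial co-amplification would usually produce excess apparent heterozygotes, skewed melting peaks or persistent mixed sequence. Clean calls in Hardy–Weinberg proportions make it unlikely.

The neighbouring deletion could disturb probe binding, but separate sizing, digestion and sequencing of unusual curves should expose this before enough animals were miscalled to matter.

Linkage is the real limit on interpretation. Position 288 is the third base of codon 96, where a C-to-T change is synonymous. An effect on RNA is possible, but the allele could readily carry the entire association by marking another variant in POMC or a nearby gene. Adjustment for sire and breed reduces ancestry confounding without removing local linkage.

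The supported conclusion is that c.288C>T marks a POMC-region haplotype associated with about 5 kg more carcass weight per T allele in these steers, or about 10 kg between homozygotes under an additive model. This does not establish altered POMC function, and use in selection would require validation in other cattle. The deletion has no demonstrated association, although a meaningful effect remains possible if carriers are few and its interval is wide.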